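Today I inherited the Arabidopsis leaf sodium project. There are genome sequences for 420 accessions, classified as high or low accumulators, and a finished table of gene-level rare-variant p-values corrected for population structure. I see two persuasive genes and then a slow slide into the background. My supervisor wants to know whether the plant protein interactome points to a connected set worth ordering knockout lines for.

My first instinct is to start HotNet2 from the significant pair, but diffusion will hardly warm their unheated partners, and two genes may not even run. I need to supply the plausible candidates myself and let connectivity thin them out.

Would the top hundred be safer? No, because null genes would link up too, and I could waste over half the seed order. A local FDR inflection is too unstable to settle the matter.

So I will compute Benjamini–Hochberg values for the whole table and take interactome genes below 0.5. If there are fewer than 20, as I anticipate, I will take the interactome's 20 best p-values anyway. Those get −log p as heat, and every other gene gets zero.

I will keep all four δ threshold outputs, flag the genes that recur, and read each one's evidence before ordering. Either strong hit stays on the order even if it is isolated.

The floor of 20 comes from exome simulations and may not suit plants. Rerunning the entire pipeline with structure-preserving permutations will show me what chance clusters look like.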